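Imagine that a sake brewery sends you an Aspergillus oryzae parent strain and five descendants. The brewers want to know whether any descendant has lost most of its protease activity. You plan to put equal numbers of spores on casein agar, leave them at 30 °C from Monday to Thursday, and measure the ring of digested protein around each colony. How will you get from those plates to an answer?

On Thursday, your ruler can mislead you. This mould grows over its halo, and a perfectly competent descendant may appear to have lost its activity.

So on Monday, spot 1,000 conidia of each strain, plus a known producer, on Czapek-Dox containing 1% casein in place of sodium nitrate. Make a matching set with 1% skim milk, also without nitrate, which can reveal weak producers that casein misses. On Thursday, draw around the colonies and put everything at 4 °C. Come back the following Thursday. Read the milk plates as they are, flood the casein plates with 0.4 M trichloroacetic acid, and measure colonies and clearings.

Why should cold make halos readable? The likely story, still untested, is that growth stops while the enzyme goes on diffusing and digesting. Late release from older mycelium could contribute too. Nor is a week a proven optimum, and earlier scoring might do as well.

But you are looking for a severalfold loss, which this schedule can show. Use it, and assay supernatants from suspect descendants before you answer the brewery.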